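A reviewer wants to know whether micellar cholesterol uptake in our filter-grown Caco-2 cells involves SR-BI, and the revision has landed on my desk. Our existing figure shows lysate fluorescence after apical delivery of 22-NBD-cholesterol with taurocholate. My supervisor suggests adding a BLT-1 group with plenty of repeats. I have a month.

My first move is ordering 21-methylpyrenyl-cholesterol. BLT-1 should cut its uptake by over 60%, while NBD would probably match vehicle regardless of repeats, masking any SR-BI contribution. Because labs get differing results, I'll test both probes in our micelles, with and without 10 µM BLT-1, and size the revision experiment on the responder.

Before presenting NBD as passive, I'll challenge it with different carriers, ezetimibe and transporter knockdown. Its uptake can drop in SR-BI-deficient mouse macrophages, and in Caco-2 cells at high ezetimibe doses.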